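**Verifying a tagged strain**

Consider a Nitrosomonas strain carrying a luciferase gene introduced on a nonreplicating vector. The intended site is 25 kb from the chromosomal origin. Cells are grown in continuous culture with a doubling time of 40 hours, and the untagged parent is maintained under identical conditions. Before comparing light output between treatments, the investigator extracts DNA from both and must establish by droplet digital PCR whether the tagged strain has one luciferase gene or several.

Use a single-copy reference within 10 kb of the insert, outside the homology arms and absent from the vector. Calculate λ = −ln(negative droplets/total droplets) for each target, and report λ_insert/λ_neighbor.

A terminus reference can inflate one origin-proximal copy by roughly half, because many chromosomes are partly replicated. Long doubling times do not remove this effect, as replication may be correspondingly slow.

Few slow growers have been characterized, so measure the bias instead of assuming a fork speed. In replicate parent samples, neighbor/terminus gives the positional excess, and native site/neighbor gives the single-copy baseline.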